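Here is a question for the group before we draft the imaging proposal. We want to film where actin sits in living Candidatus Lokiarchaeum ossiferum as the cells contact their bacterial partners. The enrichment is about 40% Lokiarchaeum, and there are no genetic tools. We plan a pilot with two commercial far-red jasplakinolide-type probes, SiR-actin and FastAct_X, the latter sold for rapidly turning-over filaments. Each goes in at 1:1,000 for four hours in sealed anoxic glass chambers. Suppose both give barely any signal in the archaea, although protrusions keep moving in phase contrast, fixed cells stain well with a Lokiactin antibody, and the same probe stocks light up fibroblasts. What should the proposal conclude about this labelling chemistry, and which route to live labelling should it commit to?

The moving protrusions tell us the cells are alive, and the antibody tells us Lokiactin is present. The fibroblasts show that the stocks work. At 40 percent of the enrichment, the archaea are also easy enough to find. It is tempting to conclude that Lokiactin cannot bind jasplakinolide.

But consider how independent the two failures really are. Both probes pair a similar ligand with a far-red dye, and both were tuned for mammalian cells in oxygenated medium. To give a signal, each must cross the membrane, bind, and shift its dye into the fluorescent form. Your pilot tests all three steps together, with an ether-lipid membrane and an anoxic, presumably reducing medium.

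A divergent binding pocket is possible, although Lokiactin is a fairly close relative of eukaryotic actin, and darkness alone cannot single out that step. Rapid turnover is a weaker explanation, because FastAct_X should have helped. Lack of oxygen itself is harmless, since these dyes need no maturation. The dye and linker remain serious suspects, however. They strongly affect entry, and silicon rhodamines readily stay in a closed, dark form and may be vulnerable to sulfide or other reductants. Changing that part of the molecule could change the outcome with the same ligand.

What would abandoning this chemistry buy? Encoded Lifeact requires genetics you lack, while labelled peptides or antibodies must be forced into fragile cells whose behavior you want to preserve. A membrane stain would show contacts without locating actin. A permeant small molecule is still the most practical route.

The proposal should conclude that these two formulations failed under these conditions, leaving the chemistry open. Commit to a jasplakinolide-type probe with a different, conventional rhodamine-based dye, such as SPY555-FastAct. Check its binding against the antibody pattern in formaldehyde-fixed, permeabilized cells, and confirm that protrusions move normally at the live labelling dose. I am confident that rejecting the whole family is premature, but put the chance of this particular replacement working at about even.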